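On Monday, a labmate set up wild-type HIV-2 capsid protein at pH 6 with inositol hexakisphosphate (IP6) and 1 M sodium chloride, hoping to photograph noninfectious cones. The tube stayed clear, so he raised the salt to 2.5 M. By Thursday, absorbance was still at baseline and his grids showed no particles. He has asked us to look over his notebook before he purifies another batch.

He should change the anion before blaming the batch. HIV-2 capsid protein can be sound and still refuse to assemble in 3 M NaCl with IP6. Have him put a fresh aliquot, at 200 µM, into 1 M potassium glutamate, 50 mM HEPES and 1 mM IP6 at 37 °C, expecting cloudiness within minutes. The pH should be 7.0 for cones and tubes, as his acidic setting suits HIV-1 cones but would mainly produce spheres here. Not every lab sees the same behavior, so he should inspect new grids after an hour.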